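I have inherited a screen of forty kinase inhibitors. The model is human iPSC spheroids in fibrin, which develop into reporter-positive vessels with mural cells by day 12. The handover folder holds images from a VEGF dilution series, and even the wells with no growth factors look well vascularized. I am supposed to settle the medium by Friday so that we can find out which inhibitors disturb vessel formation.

My instinct is to find a half-maximal VEGF dose, but if zero already gives a full network, there may be no such dose. The cells probably supply their own factors.

Could I just leave the supplements out, then? That assumes equal areas were built in the same way. Added VEGF and FGF2 encourage outward sprouts, whereas unsupplemented networks start within the spheroids. An inhibitor could wipe out vessels under one condition and leave normal coverage under the other, so either choice alone could cost me hits.

I will run all forty twice from day 2, in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2. Each plate gets both media, each with its own vehicle wells. I will divide by the matching vehicle and keep hits from either side. I need branch measurements and a look at cell shape too, because rounded cells still glow.

The support for this is narrow, so I will first check that supplements increase day 6 sprouting in our line. Apparent differences get a compound-by-medium interaction test across independent differentiations.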